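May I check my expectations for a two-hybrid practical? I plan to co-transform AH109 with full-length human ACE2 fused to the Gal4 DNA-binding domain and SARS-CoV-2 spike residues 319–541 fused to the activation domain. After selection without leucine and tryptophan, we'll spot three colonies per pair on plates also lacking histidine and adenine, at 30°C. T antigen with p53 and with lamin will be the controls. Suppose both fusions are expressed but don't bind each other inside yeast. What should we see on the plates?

I start from what the Gal4 system was built for, which is soluble proteins that fold and meet in the nucleus. Full-length ACE2 is a glycosylated membrane protein, and both it and the spike domain normally form disulfides in the secretory pathway. These fusions may well misfold or fail to reach the nucleus. That could explain a lack of binding, but it would leave the reporters off, so it doesn't change the prediction.

Could either fusion switch them on alone? The spike fusion has no evident way to reach the promoters. The ACE2 bait is the more plausible candidate, since acidic sequences can activate transcription, but it would need to enter the nucleus and drive both HIS3 and ADE2 strongly enough to support growth. I think that is unlikely for this membrane protein, and pairing each fusion with the opposite empty vector would check it. AH109 does leak a little HIS3 expression, but omitting adenine as well should suppress that background.

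So I expect all three pairs to form colonies on plates lacking only leucine and tryptophan, with the non-interacting pairs possibly turning pink as adenine runs low. On plates also lacking histidine and adenine, T antigen with p53 should give solid white or cream growth in about three to five days. All three ACE2 and spike spots should fail to grow, just like T antigen with lamin, leaving at most a faint film of inoculum. That would show no detectable interaction in yeast, without contradicting their binding at the human cell surface.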